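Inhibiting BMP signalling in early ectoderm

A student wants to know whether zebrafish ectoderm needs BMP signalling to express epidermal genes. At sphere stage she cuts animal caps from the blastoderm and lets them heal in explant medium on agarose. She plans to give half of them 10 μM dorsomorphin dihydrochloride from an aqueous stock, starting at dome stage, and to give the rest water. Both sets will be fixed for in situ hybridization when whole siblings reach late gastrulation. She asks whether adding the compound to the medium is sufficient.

Adding it to the medium is the right approach. Delivery of this salt becomes a concern when whole embryos are treated inside their chorions, where 10 μM from late blastula is reported to dorsalize much less than it does in naked embryos. The evidence is limited, but it is good reason to dechorionate whole embryos first. An excised animal cap has no chorion, and its cells already touch the medium. No pronase treatment or other extra preparation is needed.

The student should add 5 μL of 10 mM stock to 5 mL of explant medium, and 5 μL of water to the control dish. The agarose should be thin or pre-equilibrated with the matching solution so that it does not dilute the drug. She should move the healed caps with little carryover, keep them submerged, and incubate them in the dark at 28°C. When the siblings reach 85% epiboly, she can fix the caps overnight in 4% paraformaldehyde at 4°C, stain both sets together, and compare epidermal gene expression as planned.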